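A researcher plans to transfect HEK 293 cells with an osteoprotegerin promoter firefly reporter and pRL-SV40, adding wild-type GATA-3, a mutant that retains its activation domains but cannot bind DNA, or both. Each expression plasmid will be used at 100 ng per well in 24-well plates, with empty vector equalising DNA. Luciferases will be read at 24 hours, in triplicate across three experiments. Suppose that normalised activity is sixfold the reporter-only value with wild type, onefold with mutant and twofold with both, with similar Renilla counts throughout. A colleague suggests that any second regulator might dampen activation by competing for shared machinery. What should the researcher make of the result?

The firefly signal reflects enzyme accumulated from the osteoprotegerin promoter, divided by the output of an SV40 promoter and enhancer. A lower ratio could arise from a higher denominator, but Renilla is steady, so the change lies in firefly expression. The mutant removes four of the five units of activity that wild type adds above baseline.

Competition for shared machinery is a reasonable concern, because an abundant activation domain can sequester coactivators without binding DNA. If the mutant merely drained general transcriptional capacity, however, the drain would have to cut reporter output by two thirds. A shortage that large should also show in the SV40 control, which itself depends on activators and coactivators, and probably in basal osteoprotegerin activity. Neither falls, so general squelching is an unlikely explanation. Competition for a partner that GATA-3 particularly needs would spare both readings, but that is an ordinary way for a mutant of this design to act as a dominant negative.

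The second plasmid could also reduce production of wild-type protein. Assuming a roughly proportional response, expression would have to fall about fivefold. The wild-type dose is fixed at 100 ng, and matching empty vector holds both DNA and promoter load constant, so a loss of that size with unchanged Renilla is improbable. If the mutant were simply inactive, the combination should have stayed near sixfold.

The researcher should conclude that the mutant does not activate this reporter and inhibits wild-type GATA-3 in a dominant-negative manner, removing about 80% of the induced activity at equal plasmid doses. The existing controls argue against the general dampening that the colleague proposes. The result leaves open whether the mutant associates with wild-type protein or sequesters its cofactors, and whether other factors using those cofactors would also be affected.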